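A cell biologist who pellets the structural protein Gag from culture fluid naturally assumes that it came from non-infectious virus-like particles. Yet a mutant that builds no recognisable particles can give a strong band, probably because clumped protein is shed on membrane scraps that also sediment. Electron microscopy distinguishes the two.

A seaweed chemist faces similar trouble when weighing the solid that calcium brings down from a mild extract. Other polysaccharides come down with the alginate, so only analysis of the constituent sugars gives its yield. In each case, an unselective collection has been credited to one ingredient.

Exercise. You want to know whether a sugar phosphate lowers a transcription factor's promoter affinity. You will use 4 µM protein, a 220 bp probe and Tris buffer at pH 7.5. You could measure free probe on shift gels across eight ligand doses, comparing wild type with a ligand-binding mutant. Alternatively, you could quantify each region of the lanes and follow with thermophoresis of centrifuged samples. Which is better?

Solution. The first design treats all probe that is not free as one substance, and a pool defined so loosely inflates whichever member gives it its name. True promoter complex matches the particles or the alginate. Aggregated protein and DNA match the other material in the pellets. Should the ligand keep the protein soluble, shrinking aggregates would be reported as lost affinity.

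Choose the second design. Prevention of precipitation can produce the whole rise in free probe, and the mutant would be unresponsive under either explanation, since both need the ligand to bind. Express free probe, complex, smear and well signal as fractions of the DNA-only lane, and note what is missing. Steady complex with falling well or missing signal suggests solubilization. Then titrate the cleared samples, accepting weakened binding only if the Kd change clearly exceeds both replicate uncertainty and the effect of a nonbinding analogue.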